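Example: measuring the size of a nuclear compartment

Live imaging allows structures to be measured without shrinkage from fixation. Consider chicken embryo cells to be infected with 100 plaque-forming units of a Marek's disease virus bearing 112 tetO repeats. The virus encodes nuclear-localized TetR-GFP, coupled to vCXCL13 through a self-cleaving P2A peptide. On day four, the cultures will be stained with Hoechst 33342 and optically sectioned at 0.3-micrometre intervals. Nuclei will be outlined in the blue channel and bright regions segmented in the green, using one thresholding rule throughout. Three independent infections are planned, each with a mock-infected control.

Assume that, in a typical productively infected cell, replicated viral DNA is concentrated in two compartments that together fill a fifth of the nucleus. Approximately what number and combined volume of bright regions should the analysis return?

The green signal reports where TetR-GFP accumulates, so the question is whether that matches the distribution of viral DNA. Each genome carries 112 operators, and a replication compartment contains many genomes, providing a dense collection of high-affinity binding sites. P2A releases the repressor from the secreted chemokine during translation, allowing it to enter the nucleus. Bound repressor should therefore mark the compartments against a dimmer background of free protein.

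One possible complication is that TetR-GFP could aggregate independently of the operators and create extra bright objects. Mock-infected cultures cannot test this, because they express no repressor. However, TetR is a soluble dimer, and its GFP fusions normally give diffuse nuclear fluorescence when operators are absent. Changing the count would require aggregates in a large share of cells, while raising the volume from 20% to 25% would require deposits filling a twentieth of the nucleus. Nothing in the design suggests aggregation on that scale. Loss of the localized signal after adding doxycycline would confirm operator dependence if needed.

Optical blur could also shift the segmented boundaries. For a nucleus of roughly 500 cubic micrometres, each compartment would occupy about 50, equivalent to a sphere about 4.6 micrometres across. That is well above the resolution limit and spans about fifteen sections. A boundary error of 0.2 micrometres would change the volume by roughly a quarter, so the threshold affects the precise figure, but two separated compartments would still be counted as two.

The analysis should therefore return about two bright regions in a typical productively infected nucleus, with a combined volume of about 20% of the nucleus, or roughly 100 cubic micrometres for the size assumed here. Mock-infected nuclei should contain none.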